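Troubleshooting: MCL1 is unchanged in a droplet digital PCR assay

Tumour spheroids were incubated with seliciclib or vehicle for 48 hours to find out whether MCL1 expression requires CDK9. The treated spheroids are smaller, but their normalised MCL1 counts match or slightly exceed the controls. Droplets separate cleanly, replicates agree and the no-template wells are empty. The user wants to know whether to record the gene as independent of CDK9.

The usual check is to confirm inhibition with an endpoint blot and then accept the negative result. However, MCL1 mRNA can fall and rebound within a day while polymerase II Ser2 phosphorylation remains suppressed. Smaller spheroids do not establish ongoing inhibition either.

The remedy is earlier sampling. Lyse treated and vehicle spheroids for RNA and protein at about 2, 4, 24 and 48 hours. Probe for phospho-Ser2, CDK9, a loading control and, where available, total polymerase II. Express normalised phospho-Ser2 as a fraction of its time-matched control, and read MCL1 at the first harvest where that fraction is well under one.

An early drop suggests that the gene needs kinase activity. If the fraction later approaches one, inhibition may have faded. If it stays low while MCL1 returns, suspect transcript rebound. Timing from other cultures may not hold in spheroids, so keep the intermediate harvests.

Seliciclib also inhibits CDK2, so confirm with a CDK9 knockdown verified at the protein level. Meanwhile, record only that MCL1 is not reduced after prolonged exposure, with recovery or compensation possible.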